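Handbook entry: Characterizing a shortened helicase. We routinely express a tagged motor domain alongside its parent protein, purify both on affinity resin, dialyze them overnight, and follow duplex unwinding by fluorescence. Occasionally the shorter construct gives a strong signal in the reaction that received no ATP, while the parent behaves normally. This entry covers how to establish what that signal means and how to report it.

Nucleotide from the expression host can stay bound through purification and overnight dialysis, apparently in amounts sufficient to drive unwinding. Constructs can differ in retention, so the parent protein cannot control for this. Neither fast unwinding nor inhibition by added ATP rules it out. Steps 1, 3 and 4 matter most.

1. Read A260/A280 for both proteins, blanking with their dialysis buffer. Expect about 0.6 for clean protein. A value approaching 1 points to nucleotide or nucleic acid.

2. Calculate nucleotides per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where R is the ratio and ε is the molar extinction coefficient at 280 nm, tag included. This attributes all extra absorbance to adenine nucleotide. With enzyme in excess, one per subunit can far outnumber the duplexes.

3. Continue dialysis with fresh buffer until the ratio settles near 0.6, because elapsed time alone does not show depletion. Confirm intact protein by SDS-PAGE. If the ratio will not fall, look for nucleic acid.

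4. Assay the starting and redialyzed material at matched concentrations, each with and without ATP. Activity that disappears and returns with ATP supports carryover. Activity lost in both conditions suggests damage.

5. Purify the same construct with its Walker A lysine changed to alanine. An inactive mutant argues against a contaminating enzyme. Verify strand separation on a gel, since cleavage can also change fluorescence.

6. Pursue nucleases or passive melting if activity survives depletion or mutation.

7. Report "unwinding without added ATP" until the checks are complete. If dependence returns, describe it as consistent with co-purified nucleotide.

Support for this procedure is indirect and limited to very few proteins, and the reason for retention is unknown. To identify the bound material or establish its removal, analyze a denatured extract by chromatography or mass spectrometry.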